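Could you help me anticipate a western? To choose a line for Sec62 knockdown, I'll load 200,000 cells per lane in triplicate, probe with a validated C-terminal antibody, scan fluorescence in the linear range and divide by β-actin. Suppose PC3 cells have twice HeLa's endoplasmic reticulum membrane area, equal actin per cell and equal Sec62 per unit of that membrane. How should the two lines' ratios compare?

Sec62 is an endoplasmic reticulum membrane protein, so the amount per cell is its density in that membrane multiplied by the membrane area. With equal density and twice the area, each PC3 cell contains twice as much Sec62 as a HeLa cell. Loading 200,000 cells of each carries that difference onto the gel, and a linear fluorescence scan preserves it. Actin per cell is equal, so dividing by it corrects small loading errors and leaves the difference intact.

Actin does not account for how much endoplasmic reticulum each line has. That would matter if you wanted to claim that PC3 specifically enriches Sec62 in its membranes, for which you would compare against a general marker of that organelle and expect similar ratios. For choosing a knockdown line, though, you want to know how much Sec62 each cell contains and how much signal you have to deplete. The extra protein in PC3 is real, and actin is a suitable denominator for measuring it.

If you set HeLa's mean Sec62/β-actin ratio to 1, PC3 should come out at about 2, with ordinary scatter among the triplicates. An 80% knockdown would then leave about 0.4 in PC3 and 0.2 in HeLa on that scale, making the residual band easier to quantify in PC3. Expect PC3's ratio to be about twice HeLa's.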